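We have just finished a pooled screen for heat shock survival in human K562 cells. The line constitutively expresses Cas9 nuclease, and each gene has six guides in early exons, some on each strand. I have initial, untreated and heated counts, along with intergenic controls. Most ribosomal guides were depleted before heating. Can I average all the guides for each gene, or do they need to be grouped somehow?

Your counts arise from cutting and error-prone repair, which can disrupt a gene from either strand. Grouping by strand matters in bacterial dCas9 screens, where template-strand guides repress mildly and preserve ribosomal phenotypes after strong guides vanish. With a nuclease, orientation supplies no such mild class.

Go ahead and average across both strands. Calculate log2(heated/untreated) from the frequencies of adequately counted guides, and test each gene against the intergenic controls with multiple-testing correction. Report the depleted ribosomal genes as needed for growth, with their heat response undetermined.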